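Does damaging a site switch it off? Replace one of three cysteines anchoring an enzyme's iron-sulfur cluster, rebuild the cluster chemically, and much of the activity may remain, probably because excess iron and sulfur fill the weakened site. A real anchor then looks dispensable until double and triple replacements are tested.

Whenever a partial loss is taken for a complete one, the surviving function invites a false claim of independence.

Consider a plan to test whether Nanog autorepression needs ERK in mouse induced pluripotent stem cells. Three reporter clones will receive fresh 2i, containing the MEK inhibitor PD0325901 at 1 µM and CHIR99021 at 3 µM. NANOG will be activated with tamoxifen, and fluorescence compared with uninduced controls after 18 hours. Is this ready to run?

The inhibitor, like the single replacement, is trusted to finish the job. If it only weakens signalling, continued repression would make ERK seem as dispensable as that cysteine.

Here, however, the fix may be to take a treatment away. In mouse embryonic stem cells, CHIR can bring phosphorylated ERK back from about 8 hours after feeding. PD alone in serum/LIF can sustain suppression and abolish the autorepression seen in 2i. Laboratories' findings are mixed, and in reprogrammed cells this is only a suspicion.

Before running, add PD alone in serum/LIF as the main test, allowing two passages for adaptation. Blot phosphorylated and total ERK in both media at intervals from 1 to 24 hours, and accept independence only if repression survives suppression verified throughout.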